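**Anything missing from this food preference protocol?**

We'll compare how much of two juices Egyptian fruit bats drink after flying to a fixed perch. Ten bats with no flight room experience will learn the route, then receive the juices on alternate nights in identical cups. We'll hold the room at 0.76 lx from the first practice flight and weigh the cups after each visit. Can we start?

**Top answer**

You're asking beginners to learn with no more sensory help than they'll get as experts. That often goes badly, since building a memory of a place can demand clearer cues than using one.

These bats probably map a room by eye, so yours may seldom arrive at the cups. You'd lose the comparison, or mistake the low intake for dislike of both juices.

Add a lit stage first, because naive Egyptian fruit bats can fail to learn a perch's location in light that serves them adequately afterwards. At about 28 lx, let them find food on the perch, then train from varied release points to 80% success on two consecutive days. Dim to 0.76 lx without rearranging anything, and bring in the juices once each bat has met that criterion again.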